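When two things need the same limited site, supplying more of one can exclude the other. Consider a lateral flow strip whose gold-tagged detector and capture line use an identical antibody. Increasing the detector to rescue a weak line can weaken it further, probably because the target arrives with its binding sites already filled. The useful adjustment may be downward.

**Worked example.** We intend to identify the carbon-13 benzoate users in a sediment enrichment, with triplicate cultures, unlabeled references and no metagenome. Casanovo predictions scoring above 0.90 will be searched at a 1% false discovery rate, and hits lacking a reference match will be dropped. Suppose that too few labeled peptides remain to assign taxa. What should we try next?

Admitting still more predictions is tempting, but each spectrum has only one assignment to give. That assignment resembles the target's binding sites, with doubtful predictions acting as surplus detector and the correct peptide as the capture line. Same-mass variants fitted to the data can take first place and pass the decoy test. Dropping them then leaves those spectra empty, so benzoate users are underreported even when their sequences were in the database.

Try raising the cutoff to 0.99 and searching again, with cleavage disabled. Removing competitors beforehand can win back more correct labeled peptides than the filter sacrifices. Merely applying the new threshold to old hits will reveal only the losses. Run several cutoffs in full, examine which spectra switch sequence, and retain the setting with the most labeled peptides seen in at least two samples and matching plausible organisms.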